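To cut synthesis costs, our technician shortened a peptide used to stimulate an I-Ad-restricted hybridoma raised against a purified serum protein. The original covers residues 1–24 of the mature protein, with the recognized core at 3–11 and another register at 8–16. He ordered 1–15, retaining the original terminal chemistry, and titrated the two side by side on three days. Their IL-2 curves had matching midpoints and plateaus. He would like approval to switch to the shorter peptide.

The concern when shortening a class II epitope is that useful upstream sequence will be discarded. Native residues three and four positions before the core can contribute severalfold to potency, so cutting back to two flanking residues, perhaps to eliminate another register, can leave a weaker reagent. Glycines only partly make up the loss.

Here the core begins at residue 3 of the mature protein. Only two residues precede it in the antigen that raised these cells, and both the original and the new peptide contain them. No upstream flank has been removed. There is no reason to add precursor sequence or glycine padding to reach a count of four.

All the trimming was at the C-terminus, where four native residues remain beyond the core. The technician also made the appropriate comparison, with full titrations run together and repeated. Agreement in both midpoint and plateau shows that the deleted tail is dispensable for this assay.

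The switch to 1–15 is approved. Use the same molar working concentration, and check future lots against a retained aliquot as usual.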